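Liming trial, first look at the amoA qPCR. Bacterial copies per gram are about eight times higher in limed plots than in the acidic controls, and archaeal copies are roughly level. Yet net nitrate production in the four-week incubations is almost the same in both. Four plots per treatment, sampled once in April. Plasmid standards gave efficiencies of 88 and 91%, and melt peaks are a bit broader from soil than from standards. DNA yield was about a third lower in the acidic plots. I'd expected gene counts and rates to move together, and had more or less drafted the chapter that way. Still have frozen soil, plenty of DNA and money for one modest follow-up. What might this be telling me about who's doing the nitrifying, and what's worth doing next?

My best bet is that archaea do most of the nitrifying in the acidic plots, while liming has favoured bacteria without raising the total, because ammonium supply limits both. Gene counts reflect population size, so they needn't track rates. I'd consider three explanations, in this order:

1. Mineralisation sets the rate. If ammonium stayed low throughout your incubations, the nitrifiers were using whatever was released, and extra cells couldn't make extra nitrate. Check those values first, if you have them.

2. Net rates hide a difference in gross rates. Limed soil may produce more nitrate but also immobilise or denitrify more. Testing that takes 15N pool dilution.

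3. Measurement exaggerates the gap. A third less DNA explains only about 1.5-fold, so expressing copies per ng DNA should still leave roughly fivefold, with archaea somewhat higher in the acidic plots. Run tenfold dilutions to check inhibition and a gel to check product size. Your efficiencies are acceptable, and broader melts are normal for mixed soil templates.

I'd spend the money on an inhibitor incubation. Use fresh soil from all eight plots, since freezing disturbs activity. Compare no inhibitor, 1-octyne (about 4 µM aqueous, which blocks bacterial ammonia oxidisers) and acetylene (about 0.1% of the headspace, which blocks both groups), each with and without ammonium at around 100 mg N per kg. That makes 48 bottles. Keep each soil at its own pH and measure ammonium and nitrite plus nitrate at days 0, 2, 4 and 7, renewing inhibitors after opening.

Activity that survives octyne but not acetylene is approximately the archaeal share. If I'm right, it will dominate in the controls, and added ammonium will mainly boost octyne-sensitive activity in limed soil. If you can't resample, use your DNA for comammox amoA qPCR, since standard bacterial primers miss that group.

The chapter can already say that liming increased bacterial amoA abundance without detectably changing net nitrification, bearing in mind that this is four plots per treatment on one date.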